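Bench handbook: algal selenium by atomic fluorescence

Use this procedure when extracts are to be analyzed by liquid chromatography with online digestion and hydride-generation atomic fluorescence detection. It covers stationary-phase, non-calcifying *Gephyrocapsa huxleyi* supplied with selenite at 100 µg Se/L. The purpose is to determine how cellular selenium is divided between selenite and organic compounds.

1. Prepare paired pellets at 5,700 × g for 20 minutes at 4 °C. Collecting on GF/C filters gives a higher selenite background.
2. Suspend one in ice-cold 0.6 M NaCl, 2.38 mM NaHCO₃ and 25 mM sodium phosphate, pH 7.5. This is the key step, because saline alone leaves more selenite in the extract, whichever detector reads it. Organic selenium is largely retained.
3. Centrifuge at 3,800 × g for 10 minutes at 4 °C and decant. Perform this wash three times in all, as repetition removes more selenite.
4. Process the companion pellet without phosphate, since the organic percentage changes with the wash.
5. Extract both and verify the selenite signal by standard addition, because the sample matrix can shift retention times.
6. Avoid the heading "intracellular," since an external origin for the removed selenite is probable but unconfirmed. Enter the phosphate value as putative, wash-resistant selenite, and give the plain-wash value with it.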